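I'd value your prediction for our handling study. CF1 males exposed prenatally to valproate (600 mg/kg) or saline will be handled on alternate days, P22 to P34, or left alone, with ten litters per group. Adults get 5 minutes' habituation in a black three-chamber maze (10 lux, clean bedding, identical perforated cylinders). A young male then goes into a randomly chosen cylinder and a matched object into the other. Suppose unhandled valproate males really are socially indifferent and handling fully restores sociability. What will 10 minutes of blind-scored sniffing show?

Let's start with what the three-chamber test was built around: mostly inbred laboratory mice, with C57BL/6 as the familiar sociable reference. It relies on an animal that explores both ends, detects another mouse through the enclosure, and normally finds that mouse more interesting than an object. We're using outbred albino CF1 males, so we should ask whether they meet those requirements.

First we have vision. Albino mice see relatively poorly, and at 10 lux we might worry that they can't identify the stranger. To erase the preference, though, recognition would have to depend mainly on sight. Close investigation relies heavily on smell and whisker contact, and the perforations let odor through. Dim light actually helps us, because albinos find bright light aversive, and a white mouse against a black maze is easy to score.

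Next we have exploration. If valproate made the mice too anxious to leave the center, handling could appear to restore sociability just by calming them. That would require substantial avoidance of both cylinders, which is unlikely with habituation, bedding and low light. We would also see it, because object sniffing would collapse along with social sniffing. As for motivation, a young male is a mild stimulus that invites investigation, and we have no particular reason to expect normal CF1 males to ignore him.

So, on your supposition, we should see both saline groups sniff the cylinder containing the young male clearly longer than the object cylinder. Unhandled valproate males should divide their sniffing about equally, while handled valproate males should prefer the young male about as strongly as the saline groups do. If we plot the social share of sniffing, we get one group near 50 percent and three clearly above it, giving a prenatal treatment by handling interaction.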